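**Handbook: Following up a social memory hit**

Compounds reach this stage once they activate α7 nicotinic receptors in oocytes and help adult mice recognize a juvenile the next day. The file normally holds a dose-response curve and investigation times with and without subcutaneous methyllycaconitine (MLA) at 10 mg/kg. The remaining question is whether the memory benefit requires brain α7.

The MLA goes under the skin, but the receptors lie behind the blood-brain barrier. Over four-fifths may remain free, so record failure to block as inconclusive. Successful block is still informative.

1. Select NS-6740, because 10 mg/kg subcutaneously can nearly saturate brain α7.
2. Verify in vitro that it inhibits the hit's α7 currents. Check shared targets, especially 5-HT3A, which could confuse interpretation.
3. Measure forebrain radioligand binding in about four separate mice per dose, matching route and timing. Percent occupancy equals 100 × (1 − treated/vehicle specific binding). Never skip this, because findings differ between laboratories and a negative result depends on it.
4. Inject a nearly saturating dose 10 minutes before the hit and 40 before the first encounter. Keep the hit's dose low but dependable, so it cannot outcompete the blocker.
5. Include blocker alone to exclude memory or exploration changes, and a known agonist with and without blocker to validate the schedule.

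Loss of benefit supports α7. Confirm persistence in knockouts, since NS-6740 may spare non-channel signaling.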